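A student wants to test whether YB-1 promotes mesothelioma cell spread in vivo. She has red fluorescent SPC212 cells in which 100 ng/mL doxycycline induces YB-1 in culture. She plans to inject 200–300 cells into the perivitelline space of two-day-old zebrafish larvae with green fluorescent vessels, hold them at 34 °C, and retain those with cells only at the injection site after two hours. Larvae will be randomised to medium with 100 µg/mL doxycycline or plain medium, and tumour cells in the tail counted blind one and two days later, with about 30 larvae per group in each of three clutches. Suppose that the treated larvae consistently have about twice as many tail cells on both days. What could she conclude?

Let's follow an injected cell. It lands in the perivitelline space, and larvae with cells injected straight into the circulation are removed before randomisation. Doxycycline then has to cross the fish to reach it. The bath holds a thousand times the culture dose, but larval uptake is limited, so we expect a much lower tissue concentration. Induction takes hours and should work at 34 °C, leaving time to act before the first count.

Could the drug itself double the spread? The cell may well see enough to affect mitochondrial translation or metalloproteinases, but those actions generally slow growth and invasion, so they would tend to hide our effect. The fish could also suffer altered vessels or circulation. To explain the result, that would have to double tail delivery consistently across clutches, which seems unlikely if the larvae have normal vessels and blood flow and no oedema. We can check those during imaging.

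Once in the tail, our cell might simply divide or survive better. Division alone would need a whole extra doubling within the first day and then no further advantage, which fits poorly. Better survival in transit could contribute, but that is part of successful spread.

She can therefore conclude that the inducing treatment increases dissemination in this model, most likely through YB-1. Showing induction in the grafts and no increase in doxycycline-treated, non-inducible SPC212 cells would secure that attribution. The counts do not identify which step of spread improves.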